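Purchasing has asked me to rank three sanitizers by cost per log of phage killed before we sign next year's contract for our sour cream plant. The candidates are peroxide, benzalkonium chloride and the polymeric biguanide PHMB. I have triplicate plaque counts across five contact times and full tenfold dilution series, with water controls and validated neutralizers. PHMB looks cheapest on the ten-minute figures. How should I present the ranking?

Audit the log values before dividing prices by them. PHMB can clump phages while leaving them infectious, and each clump counts once. Clumps of 100 would earn it two undeserved logs. Neutralizer validation is blind to this because it tests only quenched product.

Convert every countable plate separately: titer = plaques × neutralizer dilution factor ÷ (mL plated × dilution). Plot all these titers against time for each product and replicate. Dilutions of one sample should agree within counting error, and no curve should rise by more than the water control's scatter.

Leave any repeatedly erratic product unranked, marked "inactivation not quantifiable, aggregation suspected." Do not average its values. Its highest well-supported titer at or after ten minutes is minimum survival, which may already disqualify it under a four-log requirement.

Rank consistent products using log₁₀(control/treated), and confirm with several plant isolates. Even smooth PHMB curves establish only plaque reduction, as clumps may be stable. The size of this bias is unmeasured, so seek electron microscopy to distinguish intact clusters from broken particles before signing.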